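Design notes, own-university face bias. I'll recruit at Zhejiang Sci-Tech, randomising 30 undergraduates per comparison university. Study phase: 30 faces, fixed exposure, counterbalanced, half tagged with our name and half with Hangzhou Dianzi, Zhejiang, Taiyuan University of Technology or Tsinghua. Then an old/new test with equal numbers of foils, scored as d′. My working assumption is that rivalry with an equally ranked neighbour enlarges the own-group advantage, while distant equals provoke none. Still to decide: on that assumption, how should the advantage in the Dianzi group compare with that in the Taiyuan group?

The advantage, own-university d′ minus other-university d′, should be larger in the Dianzi group. Taking both as our equals in rank, Dianzi is the Hangzhou neighbour and Taiyuan is too distant to be a rival.

Could proximity work the other way? If our students regarded Dianzi students as fellow locals, the gap might shrink. But that would mean my rivalry assumption was wrong, which is what the comparison tests. Face memorability is covered by counterbalancing. Thirty per group gives a noisy estimate without changing the expected direction.

The prediction stands: a larger advantage against Dianzi, and a smaller one, possibly near zero, against Taiyuan. I'll test the label-by-group interaction.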